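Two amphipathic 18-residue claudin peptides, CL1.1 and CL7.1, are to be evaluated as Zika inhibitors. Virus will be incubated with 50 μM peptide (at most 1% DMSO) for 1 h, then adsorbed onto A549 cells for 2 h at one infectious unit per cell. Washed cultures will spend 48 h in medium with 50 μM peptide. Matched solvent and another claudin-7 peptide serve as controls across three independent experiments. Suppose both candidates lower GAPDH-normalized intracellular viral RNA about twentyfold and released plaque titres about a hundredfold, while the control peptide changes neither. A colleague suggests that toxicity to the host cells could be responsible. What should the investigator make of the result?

A rough inventory shows why toxicity deserves consideration. Half a millilitre at 50 μM contains about 10¹⁶ peptide molecules, against roughly 10¹⁵ plasma-membrane lipids in 200,000 cells and orders of magnitude fewer in the inoculum's envelopes. There is enough peptide to attack either membrane, and an inactive control peptide cannot exclude sequence-specific toxicity.

Simple cell loss, however, fits poorly. Killing half the cells would roughly halve virus output while leaving viral RNA per GAPDH little changed. A twentyfold normalized decrease requires about 95% less viral RNA in the remaining material. Toxicity would have to cripple the survivors or selectively remove infected cells, and injury that severe would usually show as damaged monolayers or reduced RNA recovery. Virions meet the peptide an hour before the cells do and cannot repair their membranes, making direct inactivation plausible.

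Continued exposure could also exaggerate the apparent block in virus production. Forty-eight hours allows roughly two or more replication cycles, with progeny released into peptide. Their inactivation could explain the extra fivefold fall in titre. Fivefold cell loss could too, but would delay raw GAPDH by about 2.3 cycles when equal fractions of each culture are assayed.

The likeliest reading is real antiviral activity by both peptides, with the affected stage unresolved. A matched 48-hour viability and membrane-leakage measurement is needed before calling the dose nontoxic, but modest toxicity would not explain effects this large. Treating virus alone, then diluting the peptide below its active concentration, would test direct inactivation.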